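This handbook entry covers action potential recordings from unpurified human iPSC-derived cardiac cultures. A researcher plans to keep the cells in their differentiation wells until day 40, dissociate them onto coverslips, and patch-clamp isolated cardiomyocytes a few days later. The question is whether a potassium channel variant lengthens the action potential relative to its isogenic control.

A hasty review would reject this schedule, since replating mixed cultures after day 20 spoils sheet conduction in lines such as m34Sk3. Recording from isolated cells needs no connected sheet.

1. Mature both genotypes in their wells until day 40, so that their ages match.
2. Dissociate gently and seed sparsely, because coupled neighbours alter a cell's voltage.
3. Give both groups equal recovery time, so that handling is comparable.
4. Patch single cells at a common pacing rate, since duration varies with rate, and keep the schedule as proposed.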